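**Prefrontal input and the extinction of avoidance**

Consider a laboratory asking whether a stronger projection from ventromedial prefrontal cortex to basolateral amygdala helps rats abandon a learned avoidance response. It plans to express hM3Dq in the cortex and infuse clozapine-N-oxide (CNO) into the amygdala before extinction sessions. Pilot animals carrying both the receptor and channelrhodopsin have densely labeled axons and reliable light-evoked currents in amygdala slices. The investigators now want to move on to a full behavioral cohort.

Light-evoked excitatory postsynaptic currents (EPSCs) arise when channelrhodopsin depolarizes axons and they release glutamate onto the recorded neuron. Severed axons still respond, so a slice can reveal what a drug does locally to a projection.

That action cannot be inferred from the excitation hM3Dq produces in cell bodies. At this synapse, the working expectation is that CNO will lower EPSCs to roughly two-thirds of baseline, so the planned infusion could weaken the pathway. The mechanism is unknown. The evidence is sparse, differs among laboratories, and does not establish what happens in living animals. Determine the direction yourself as follows.

1. Prepare rats expressing both proteins and controls expressing channelrhodopsin alone in the same projection. Allow about six weeks.
2. Cut amygdala slices that exclude the cortical cell bodies. Hold neurons at −70 mV in picrotoxin and adjust the light to give submaximal EPSCs near 100 pA.
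3. Deliver two pulses 50 ms apart every 30 seconds. Collect five minutes of stable baseline, add 10 μM CNO, and average the final five minutes.
4. Express the change in the first EPSC as 100 × (CNO − baseline)/baseline. Use a two-sided test, because either direction is possible.
5. Divide the second amplitude by the first. A rise in this paired-pulse ratio alongside a smaller first EPSC suggests reduced release. CNO should alter neither measure in controls.
6. Compare drug-free ratios between groups, since expression alone might affect release, although this is unproven.

Only an increase in transmission justifies proceeding as an activation experiment, and c-Fos staining cannot supply that evidence. Without an increase, consider optogenetic terminal stimulation or activating the cell bodies of retrogradely targeted neurons. Each requires validation and may recruit collaterals. In the eventual behavioral design, cross receptor expression with drug treatment and measure locomotion, since altered movement can resemble altered avoidance.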